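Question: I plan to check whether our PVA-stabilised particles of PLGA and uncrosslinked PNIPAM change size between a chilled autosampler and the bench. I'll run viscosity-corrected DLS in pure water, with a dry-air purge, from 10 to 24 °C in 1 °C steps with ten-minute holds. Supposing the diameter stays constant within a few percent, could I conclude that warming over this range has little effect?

Best answer: A flat line from gradual warming can be deceptive when a material restructures on the way, because the structure it lands in may depend on how quickly it was driven. Particles like yours are a good example. Taken slowly to 60 °C they may hardly shrink, whereas a jump can halve them, perhaps by creating more, smaller globules.

That difference arises as PNIPAM passes through its transition, which in water lies near 32–35 °C. Your run stops at 24 °C. The chains remain hydrated throughout, so there is no collapse whose outcome the heating rate could decide.

Yes, then, you could take the result at face value. Run the steps as planned, and report that the diameter is constant, within your precision, from 10 to 24 °C in water.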